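A Gal4 driver catalogued as tissue-specific can kill the whole animal when you use it to remove that tissue. In Drosophila, the salivary gland drivers AB1-, C147-, T155- and 34B-Gal4 give no surviving larvae with the cell-death transgene UAS-hid. Yet a heat-shock driver, hsp70-Gal4, used without any heat shock, gives larvae that have no detectable glands and can survive to pupariation. Trusting the catalogue costs you the cross and invites the conclusion that the organ is indispensable. Be alert whenever you drive a lethal transgene, need the animals alive, and have only a stock description as evidence of specificity.

The four drivers probably kill because they also express hid in other, vital tissues, although they could instead destroy the glands earlier or more completely. The heat-shock driver targets the glands because, without heat, it is active there in all three larval instars and not detectably elsewhere.

A workable method is to cross the third-chromosome, GawB-derived hsp70-Gal4 line to a stock carrying both UAS-hid and UAS-GFP.nls, a nuclear reporter that lets you confirm gland loss. Give no heat shock, and rear the animals below 30°C, for example at 25°C. That ceiling is a precaution against inducing Gal4 throughout the body rather than a measured threshold, and reporter expression stays confined to the glands at 29°C. Feed the larvae fresh, moist yeast paste. They can pupariate on this diet, though it is not known to be necessary.

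The method is known to work for this one hsp70-Gal4 insertion, with survival as far as pupariation. Other insertions, hid stocks and rearing conditions need checking, as do drivers for other organs. The GawB vector alone is no guarantee, because the four lethal drivers are also derived from it.

Before committing to a gland ablation, cross your intended driver and hsp70-Gal4 in parallel to UAS-hid with the reporter, and to the reporter alone. Rear about 50 hatchlings per cross on fresh yeast paste at 25°C, inspect a few siblings at each instar, and count the puparia. Look for green nuclei outside the glands in the reporter-only crosses, since hid can kill the cells that would reveal stray expression.

Use a driver if its reporter is confined to the glands, the glands are gone by the stage you need, and enough animals pupariate. If your intended driver leaves no survivors, change the driver, starting with unheated hsp70-Gal4, before concluding that larvae cannot live without their glands.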